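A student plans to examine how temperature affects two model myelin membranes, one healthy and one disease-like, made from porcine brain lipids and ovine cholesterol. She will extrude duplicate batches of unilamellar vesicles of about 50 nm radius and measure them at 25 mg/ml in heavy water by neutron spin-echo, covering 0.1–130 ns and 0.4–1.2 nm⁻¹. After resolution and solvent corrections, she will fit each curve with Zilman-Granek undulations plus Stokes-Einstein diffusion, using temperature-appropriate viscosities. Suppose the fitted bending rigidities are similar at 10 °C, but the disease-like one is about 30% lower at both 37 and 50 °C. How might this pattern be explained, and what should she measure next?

I first wonder whether the concentration adds a structure factor. At 25 mg/ml, the vesicles and their enclosed water fill roughly 10% of the volume, with centres around 170 nm apart. Their correlation peak should lie near 0.04 nm⁻¹, tenfold below her lowest wavevector, so the structure factor is essentially one where she measures. Crowding slows diffusion slightly, but similarly in both samples.

Heavy water also does more than provide contrast. Its viscosity is accounted for, and its small shift of lipid transitions applies to both mixtures. Warmth and dissolved oxygen could oxidise polyunsaturated brain lipids, but a 30% gap would need substantial, selective damage, and I would expect that to worsen at 50 °C. Returning to 10 °C afterwards would check this cheaply.

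I therefore read the difference as real. Most likely, both cholesterol-rich membranes are tightly ordered at 10 °C, while warming lets the disease-like composition form more disordered, softer regions, particularly if it contains less sphingomyelin. Spin-echo alone cannot establish that mechanism. I would next measure Laurdan polarisation or deuterium NMR order from 10 to 50 °C, alongside small-angle scattering for bilayer thickness, adding neutron contrast variation to seek domains. Since rigidity scales roughly with thickness squared, thinning alone would need to be about 16%, so less would implicate looser packing too.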